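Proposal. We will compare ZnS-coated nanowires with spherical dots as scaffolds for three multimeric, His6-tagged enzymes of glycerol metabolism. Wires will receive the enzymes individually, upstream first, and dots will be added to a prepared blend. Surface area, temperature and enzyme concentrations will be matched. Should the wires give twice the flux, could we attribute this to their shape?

Review. The two scaffolds are loaded by different routes. Structures held by quickly formed, long-lived bonds often reflect the sequence of their construction, even when the ingredients match. Here the wires may acquire more favorable enzyme neighbors simply through their loading, and shape would receive the credit.

On ZnS-coated platelets, flux can be highest after pathway-order addition, intermediate after premixing and lowest after reverse addition, probably because of who ends up next to whom. Agreement among laboratories is incomplete, and the effect needs testing on wires. Please load both scaffolds both ways. For the ordered arms, add enzymes to buffered particles in reaction sequence, mixing gently and spacing them by 10 minutes. Use one final incubation time and unshaken triplicates, and claim an advantage for wires only if it survives identical loading.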